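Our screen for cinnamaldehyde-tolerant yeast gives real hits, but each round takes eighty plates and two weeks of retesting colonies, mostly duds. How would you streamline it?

I'd replace the big plate screen with liquid enrichment, then retest in 96-well plates. Many duds are probably escapes, because cinnamaldehyde evaporates and crowded yeast reduce it to the less toxic alcohol.

- Find the lowest dose that stops the parent for 48 hours, trying roughly 0.25 to 4 mM at your screening inoculum. Use fresh stock and keep DMSO constant, at 1% or less.
- Grow six to eight independent mutant pools at that dose in capped flasks with ample headspace, starting at OD 0.05. Passage two or three times into fresh selective medium, alongside a parent control.
- Streak each pool on one plate and grow about ten colonies from each overnight without cinnamaldehyde, so temporary adaptation fades. Freeze a copy.
- Retest in duplicate at two doses, including the parent and a known hit. Seal the plates and keep untreated controls on a separate one, since vapour spreads. Compare lag and growth rate, then confirm the best one or two per pool.

That should mean about ten agar plates and under a week of retesting. Try one pilot with a marked hit mixed 1:10,000 with the parent to check that it enriches.

Enrichment favours fast growers and yields siblings. If you need every distinct hit, keep the primary screen on fresh, sealed agar and adopt just the 96-well retest.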